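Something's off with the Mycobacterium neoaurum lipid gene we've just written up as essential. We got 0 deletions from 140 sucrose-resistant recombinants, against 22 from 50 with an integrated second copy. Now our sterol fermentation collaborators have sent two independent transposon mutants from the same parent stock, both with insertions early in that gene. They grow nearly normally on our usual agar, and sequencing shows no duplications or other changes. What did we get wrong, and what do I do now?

The gene is probably dispensable on your usual agar. Your counts show only that the second copy helps you recover deletions. A viable null can be outcompeted or die during counterselection, so hold the essentiality claim.

1. Transform a confirmed deletion from your 22 with an empty vector that integrates at the second copy's site but has a different marker. In parallel, use an equal amount of that vector carrying the gene. Select only for the incoming marker on usual agar, allowing for slow growers. Screen for loss of the old marker and confirm gene loss by PCR and Southern blot. Similar numbers of verified swaps establish dispensability and give you the null. If neither swaps in, try depletion or sucrose-free deletion by recombineering or unselected second crossovers.

2. Lipid defects can cause sucrose sensitivity, so spot dilutions of both transposon mutants and the parent on usual agar and the exact counterselection medium, each with and without sucrose. A sucrose-dependent drop that complementation rescues would explain the conflict, and equiosmolar sorbitol will show whether it is osmotic.

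3. If only the gene-carrying vector swaps in, suspect that the insertions leave some function, since a transposon promoter and downstream start codon can yield active protein. Check for downstream transcript and test whether the shortened gene permits deletion.

4. Also check whether your deletion removes a neighbour's promoter or an overlapping gene that the second copy restored. If so, design a smaller deletion. This is unlikely if you complemented with the coding sequence alone.

Tell your coauthors now, and the editor if it is submitted. Keep the counts and revise the conclusion once you have the swap result.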